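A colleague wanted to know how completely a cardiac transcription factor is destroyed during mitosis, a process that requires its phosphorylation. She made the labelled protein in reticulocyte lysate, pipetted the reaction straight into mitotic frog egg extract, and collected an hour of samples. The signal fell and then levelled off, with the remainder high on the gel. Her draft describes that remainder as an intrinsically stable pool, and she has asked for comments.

That conclusion could overstate the stable pool. Phosphates added by lysate kinases may speed the factor into a hyperphosphorylated state that escapes destruction. This is known from only one protein, so she should check hers. She should treat part of a translation with alkaline phosphatase beads for 30 minutes at 37°C, then put treated and untreated portions through desalting spin columns, keeping the bead-bound enzyme out of the assay. Both go into the same extract, with all bands summed relative to time zero. A later upward shift and smaller remainder after treatment would implicate the preparation.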